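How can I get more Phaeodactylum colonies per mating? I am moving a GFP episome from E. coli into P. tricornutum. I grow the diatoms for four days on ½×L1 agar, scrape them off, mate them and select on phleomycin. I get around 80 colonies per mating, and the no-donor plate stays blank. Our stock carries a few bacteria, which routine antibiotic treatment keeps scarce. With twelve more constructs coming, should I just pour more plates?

Counts like yours reflect how the diatoms were grown as well as how they were mated. People usually choose mineral agar because diatoms photosynthesise and LB might feed bacteria. However, growing them with 5% LB roughly doubles the harvest and also roughly doubles the exconjugants from an equal number of cells. Extra plain plates would only supply more cells. Your sparse bacteria are no reason to omit LB.

1. Autoclave 10 g agar in 450 mL water. Cool to 50°C and add 500 mL sterile L1 and 50 mL LB. **Use this for both growth and mating.**
2. Grow the diatoms on it for four days at 18°C under lights. Check microscopically for bacterial overgrowth, then resuspend at 5 × 10⁸ cells/mL.
3. Grow 50 mL of donor to an OD600 of 0.8–1.0 and resuspend in 600 µL SOC.
4. Mix 200 µL of each, plate, and incubate for 90 minutes at 30°C in darkness.
5. Allow two days of recovery at 18°C under lights. One day gives about a third as many colonies, although the extra colonies may include siblings.
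6. Select on ½×L1 agar with 20 µg/mL phleomycin for 7–10 days.
7. Passage the colonies, confirm that no donors grow on LB at 37°C, and verify the episomes by transforming extracted DNA into E. coli.

Make sure CEN6 and ARSH4 are adjacent in your vectors. Keep your no-donor control and add a vector lacking the maintenance region, which should give at least a hundredfold fewer colonies.

LB may act by changing diatom physiology, but that is unproven, and the evidence for the gain is limited to one strain. You can check yours by mating equal numbers of cells grown with and without LB. If your stock ever becomes heavily contaminated, reduce the bacteria before making that comparison.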